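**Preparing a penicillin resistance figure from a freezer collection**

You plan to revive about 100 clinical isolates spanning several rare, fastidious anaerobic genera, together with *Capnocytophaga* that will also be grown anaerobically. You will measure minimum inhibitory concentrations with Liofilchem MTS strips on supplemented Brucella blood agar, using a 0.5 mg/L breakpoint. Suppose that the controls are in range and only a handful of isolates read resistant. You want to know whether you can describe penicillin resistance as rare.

**Problem.** The figure is probably too low, even with acceptable controls. Across such collections, strips miss about half of the penicillin resistance that agar dilution finds. Expect a gap in *Capnocytophaga*, but little difference in any *Prevotella* you include. The cause is unknown, so do not assume that adjusting your strip technique will remove it.

**Procedure.**

1. Mark the strip rate as a probable underestimate wherever it is circulated.
2. Select all the isolates that read susceptible. These are the ones that matter, because missed resistance cannot be found by rechecking resistant isolates.
3. Prepare agar dilution plates from Brucella agar supplemented with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. Use a doubling penicillin series that spans the breakpoint, such as 0.125, 0.25, 0.5, 1, 2 and 4 mg/L, extending it to cover your reference strains' ranges. Pour drug-free plates too.
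4. Spot about 100,000 colony-forming units of each isolate and of the reference strains.
5. Incubate anaerobically at 35 °C. Read at 48 hours, extending to 96 hours when the drug-free controls grow poorly.
6. Record the lowest concentration that inhibits growth, and apply the breakpoint you used for the strips.
7. Add the isolates newly classed as resistant to the strip-resistant count, and divide by the total tested.

**Shortcuts that fail.** A confidence interval around the strip rate does not allow for missed resistance. Multiplying the rate by two is also unsound, because the gap depends on the genera present and may differ between laboratories.

**If agar dilution is unavailable.** A nitrocefin beta-lactamase test on the susceptible isolates is the first thing to try. A negative result cannot exclude resistance, so keep the warning on your rate.

**Resolution.** Report the rate obtained after agar dilution retesting, state how it was measured, and judge whether resistance is rare from that figure alone.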